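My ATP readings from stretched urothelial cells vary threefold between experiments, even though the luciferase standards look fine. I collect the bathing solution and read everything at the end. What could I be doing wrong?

Most likely, ATP is breaking down while the samples wait. Urothelial cells release soluble nucleotidases, so hydrolysis continues in the tube, while clean standards stay stable. Collect onto ice, spin briefly in the cold to remove cells, and read after a short, fixed delay. If you need to batch them, heat the cleared samples at 95 °C for two to three minutes and freeze at −80 °C, treating standards identically. Be careful with EDTA, since luciferase needs magnesium.

To check, split one sample and read half immediately and half after your usual wait, with an ATP-spiked pair alongside. A fall confirms loss in the tube, whereas poor immediate spike recovery suggests assay interference, so make standards in the same bathing solution.

If the samples are stable, look at handling. Changing the medium releases ATP, so rest the cells for 30 to 60 minutes, then sample gently from the same position. A few damaged cells can also swamp real release, which an LDH assay can help reveal.

After that, standardize passage, confluence, bath volume and stretch rate. Include an unstretched well each day and normalize to cell protein. If both wells vary together, suspect the cultures or handling. If only the stretched one varies, check the device and cell attachment.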